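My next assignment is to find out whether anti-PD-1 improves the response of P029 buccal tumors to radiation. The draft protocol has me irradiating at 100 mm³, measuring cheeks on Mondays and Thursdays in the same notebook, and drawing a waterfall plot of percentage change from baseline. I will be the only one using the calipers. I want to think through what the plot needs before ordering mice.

A waterfall drawn straight from my notebook could show "stable disease" in mice that had hardly any tumor to start with. In this irradiated model, with one measurer seeing old values, 100 mm³ is often nearly nothing on CT. Calipers also reflect only about 60% of CT change, which would distort my bars.

I don't know whether our lab shares the problem. I'll therefore shuffle vehicle-injected mice among those due for enrollment and recruit someone unaware of implantation and previous readings. They will measure each cheek twice, with the order scrambled again, and put zero wherever they feel no tumor.

Repeatable separation would let me consider blinded calipers for entry. Overlap would send me to imaging for randomization, though I can't promise more even groups. Either way, my percentages need imaged or image-verified baselines, so I'll request cone-beam CT with automated left-right head comparison.

If the readings overlap and I can't get scans, I'll abandon the waterfall and try fixed-day randomization with later absolute volumes, accepting that its merit is uncertain.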